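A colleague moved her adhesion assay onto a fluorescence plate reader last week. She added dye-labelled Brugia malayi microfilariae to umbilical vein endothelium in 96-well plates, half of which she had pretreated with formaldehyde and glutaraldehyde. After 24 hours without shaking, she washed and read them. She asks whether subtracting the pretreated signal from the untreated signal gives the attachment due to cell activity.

The subtraction fails because aldehydes can make endothelium at least ten times stickier for these worms, however they are detected. She should analyse those wells as modified surfaces and repeat with unfixed cells, given two hours of sodium azide at the lowest inactivating dose and five washes. Sister wells must prove metabolically inactive and confluent at the start and finish, and worms must stay motile. A signal equivalent to live wells would then indicate passive attachment. Laboratories disagree about fixation's effect, so she should measure it on her own plates.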